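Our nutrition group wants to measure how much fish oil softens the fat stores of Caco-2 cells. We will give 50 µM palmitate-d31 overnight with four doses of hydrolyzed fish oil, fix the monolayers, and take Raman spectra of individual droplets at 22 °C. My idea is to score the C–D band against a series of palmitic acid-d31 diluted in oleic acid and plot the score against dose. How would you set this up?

I would change the standards first. Your acid series will give spectra that shift with dilution, but that does not show that they resemble droplets. In fixed HeLa cells, a palmitate dose like yours produces a narrow, low-wavenumber droplet band that the acid blends miss at every ratio. The same mismatch in Caco-2 would distort the palmitate-only score against which every fish oil dose is judged.

Mix unlabeled dioleoylphosphatidylcholine (DOPC) with dipalmitoylphosphatidylcholine-d62 (DPPC-d62) instead. DOPC/DPPC-d62 ratios of 0 to 8 account for almost all the HeLa band shapes, despite droplets being mainly neutral lipid. Palmitate alone puts droplets near pure DPPC-d62, and added arachidonate moves them to the DOPC-rich end. Whether Caco-2 cells given fish oil follow suit is something to establish at the outset.

1. Make dried spots of both the phospholipid pair and your acid pair at unsaturated-to-deuterated ratios of 0, 1, 2, 4 and 8. Sample several places on each at 22 °C.
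2. Superimpose fixed droplets from the palmitate-only and highest fish oil groups. Accept the phospholipids if each spot is consistent from place to place and both groups are closely matched. A peak slightly below that of pure DPPC-d62 is tolerable in the most ordered droplets.
3. Once that holds, fill in the series at intervals of 0.5, with roughly ten spectra per spot.
4. Normalize across 2000–2300 cm⁻¹, interpolate between neighboring ratios, and model each droplet as reference, background and a straight baseline.
5. Treat a higher fitted ratio as greater chain disorder. It does not measure how much fish oil the droplet contains.

For your dose curve, plot the fitted phospholipid ratio, and show beside each dose the fraction of droplets that fell beyond the standards, marked as out of range.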